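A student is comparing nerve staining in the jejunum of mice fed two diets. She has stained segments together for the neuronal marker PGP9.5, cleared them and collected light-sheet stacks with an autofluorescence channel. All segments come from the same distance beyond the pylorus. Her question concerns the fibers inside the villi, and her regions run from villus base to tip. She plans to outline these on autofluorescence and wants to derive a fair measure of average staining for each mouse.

Each voxel records fluorescence from the labeled material at that location, plus background. A region's mean therefore depends on which structures fall inside it.

This causes trouble when the region is the outer gut wall. Dissection can remove muscle and myenteric plexus with little visible sign, and bright bundles from the mesentery can lie inside the outline. Such measurements need a 3D surface inspection, followed by trimming to intact wall without those bundles.

Here, however, the regions run from villus base to tip. Villi project into the lumen, so neither the myenteric plexus nor the incoming bundles contribute any voxels. Losing outer muscle during dissection would not remove the fibers inside them. Her planned outline is appropriate.

To derive the measure, let a region contain N voxels, each of volume v, with background-corrected intensities that sum to S. Its volume is V = Nv. Including twice as much similar tissue doubles both S and V, so S/V is independent of how much she outlines. At a fixed voxel size, this is proportional to the ordinary mean, S/N.

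She can proceed as follows.

1. Code the files to hide diet, and confirm that acquisition settings match.
2. Select whole villi by the same sampling rule in every segment, skipping visibly torn ones.
3. Outline their cores on autofluorescence, so that nerve brightness does not influence the boundary.
4. Apply the outlines to the original PGP9.5 channel, and subtract background in the same way throughout.
5. Add the intensities across each mouse's sampled villi, and divide by their combined volume.
6. Compare the diets using one value per mouse.

The result describes staining per unit volume of villus core. It reflects both the amount of nerve and the marker content of each fiber, so a claim about fiber density also needs fiber length from those same regions.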